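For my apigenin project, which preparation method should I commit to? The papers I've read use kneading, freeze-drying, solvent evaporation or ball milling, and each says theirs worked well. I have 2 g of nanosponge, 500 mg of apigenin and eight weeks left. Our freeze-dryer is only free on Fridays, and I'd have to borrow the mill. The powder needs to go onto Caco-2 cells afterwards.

I'd commit to solvent evaporation from ethanol. It needs no borrowed equipment, works at small scale, and gets the apigenin dissolved, which usually matters more than ethanol's weakening of cavity binding. Ethanol is also easy to remove before cell work. Test a pinch of nanosponge in it first, since pyromellitic ester networks can turn sticky.

Start with 100 mg of nanosponge each at drug to polymer weight ratios of 1:10 and 1:20. Apigenin is only sparingly soluble in ethanol, so allow about 2 to 3 mL per milligram, warming and sonicating until clear. Add the nanosponge, stir overnight protected from light, and rotary evaporate at 40 °C. Vacuum dry for 24 to 48 hours, then grind gently. Avoid loading from DMSO or DMF, which are hard to remove.

Alongside, stir 50 mg of nanosponge in 10 mL of clear, nearly saturated ethanolic apigenin for 48 hours in the dark, then filter and dry the solid. The network can take up drug during soaking, and filtering leaves less to crystallise on its surface. Apigenin's low solubility may limit uptake, so let the assay decide, and save the filtrate.

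Assay the drug content, then compare diffraction or DSC and dissolution with a physical mixture. Choose the highest loading that shows no crystals and dissolves better. Make one main batch with about 1 g of nanosponge, recheck it, and keep the rest for blanks and a repeat.

The other methods are useful in particular cases.

- Ball milling is my fallback if the ethanol routes give crystals or too little loading. Try 30 to 60 minutes with cooling breaks, and expect some loss in the jar.
- Freeze-drying is worthwhile if the powder won't redisperse, but loading from water alone will probably be poor, and each retry costs a week. Drying only the supernatant also discards any loaded particles that settle.
- Kneading is the simplest option if you lack an evaporator, though it is likelier to leave crystals.

Allow two weeks for screening, one for the main batch and four for cells, leaving one spare. Start the Caco-2 cultures now if you plan transport studies, because monolayers need about 21 days to differentiate.

Dose by assayed apigenin content, and check viability over roughly 1 to 50 µM first. Include blank nanosponge and free apigenin, with DMSO matched at 0.1% or less. Prepare suspensions fresh from aseptically handled powder, and don't sterile filter them, because the filter can remove the particles along with your drug.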